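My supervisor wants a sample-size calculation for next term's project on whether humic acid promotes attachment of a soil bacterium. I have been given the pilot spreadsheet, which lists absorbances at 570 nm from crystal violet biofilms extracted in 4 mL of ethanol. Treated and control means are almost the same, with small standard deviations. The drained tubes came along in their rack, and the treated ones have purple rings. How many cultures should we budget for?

Those purple rings are bound dye that never made it into the spreadsheet. If humic acid makes the film retain a larger share, the pilot understates the effect and describes the variability of only one fraction. I could budget for many cultures and still miss the difference, because replication cannot remove that bias.

First I will give every pilot tube, pale controls included, 4 mL of 10% (v/v) acetic acid for one hour and read at 570 nm against the acid. Lingering color means further rounds for all tubes. I also need cell-free tubes with and without humic acid, since the additive itself may bind stain.

With a calibration in each solvent, I can multiply blank-corrected absorbance by dilution factor and volume, then divide by the slope to get dye mass. The summed masses give me a standard deviation for the power calculation, which I will pair with the smallest difference worth detecting. I will budget for both elutions unless ethanol recovery proves equal across groups or nearly complete.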